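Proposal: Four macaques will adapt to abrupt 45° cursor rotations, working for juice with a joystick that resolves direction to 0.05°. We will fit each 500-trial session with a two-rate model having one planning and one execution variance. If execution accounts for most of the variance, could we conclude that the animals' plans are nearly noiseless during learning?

Review: Readers will ask about sensor resolution, but 0.05° is negligible beside ordinary movement scatter. My concern is that the form of the noise is decided beforehand. A fit cannot reject a structure it is given, and instead bends its other estimates around it. When people's memories of dot positions are fitted with a preset number of attracting points, for example, regions get merged and misplaced.

You have preset one planning variance for the whole session. In humans, fast planning noise seems to increase with the size of the fast state, and ignoring this exaggerates execution noise at planning's expense. I can only suspect the same in macaques, but it would favour exactly your conclusion.

Please add a model with fast planning variance s² + κ²x_f², where x_f is the fast state, and another with error-dependent execution noise. Subtract the noise-free trajectories, then compare residual lag-one autocovariance in 21-trial windows with simulations from each. This should discriminate better than AIC. An early rise would implicate planning noise, and a fall execution noise. If it rises, report the planning share across trials.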